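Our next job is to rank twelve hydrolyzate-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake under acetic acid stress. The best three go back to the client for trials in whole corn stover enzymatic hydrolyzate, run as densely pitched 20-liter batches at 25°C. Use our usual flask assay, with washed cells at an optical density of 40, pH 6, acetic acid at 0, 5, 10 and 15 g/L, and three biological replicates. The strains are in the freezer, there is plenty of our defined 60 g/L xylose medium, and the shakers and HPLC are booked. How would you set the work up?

I have thirteen strains, four acid levels and three replicates, which makes 156 flasks, or three complete blocks of 52. The high cell density doesn't worry me, because the client also pitches densely and limited growth makes specific rates easier to calculate. At pH 6 most of the acetic acid is dissociated, which softens the stress, but going up to 15 g/L should still separate the strains.

What bothers me is what a high score would mean. Our medium contains only xylose, whereas whole enzymatic hydrolyzate usually contains more glucose than xylose. S. stipitis uses the glucose first, and must then induce its xylose machinery in the presence of both acetate and the ethanol it has just made. An isolate that switches smoothly and one that stalls for days could show identical uptake in our usual flasks. I can't be sure these twelve differ in that respect, but adaptation to hydrolyzate could easily have changed it, and I would risk sending back the wrong three.

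Could I simply grow the inocula on glucose? That would test induction under acetate, but washing would remove the ethanol, leaving an easier transition than the client's. Retesting only the winners on mixed sugars would not recover a good isolate I had already discarded. Hydrolyzate itself would bring in the other inhibitors, but would obscure the acetic acid comparison I was asked for. Supplementing our existing medium needs no extra flasks, although the runs will be longer.

I'll run the three blocks at 25°C with the parent in each, keeping our density, pH and acid series, and add glucose at the client's concentration, or about 60 g/L if they can't supply a figure. I'll spread the HPLC samples through glucose exhaustion and the xylose phase, and rank on xylose consumed per gram of cells per hour over a fixed window starting when each flask's glucose runs out, so that any stall counts against the strain.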